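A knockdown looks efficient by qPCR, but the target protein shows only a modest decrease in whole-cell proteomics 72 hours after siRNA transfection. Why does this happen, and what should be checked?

Most often the protein is simply long-lived. siRNA cuts new synthesis, but existing protein must be degraded or diluted by division, so 72 hours can be too early, especially in confluent cells. Sample at days 3, 5 and 7, retransfecting around day 3 and keeping the cells growing.

The measurement may also understate the drop. TMT co-isolation compresses ratios, while shared peptides and transferred identifications add false signal. Check this first by inspecting unique peptides individually, then confirm by PRM or western.

Finally, qPCR can overstate knockdown if it misses an isoform that escapes the siRNA, so try a second amplicon in a shared exon and an independent siRNA.

If protein remains high after a week, switch to CRISPRi or knockout, or a degron for rapid loss.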